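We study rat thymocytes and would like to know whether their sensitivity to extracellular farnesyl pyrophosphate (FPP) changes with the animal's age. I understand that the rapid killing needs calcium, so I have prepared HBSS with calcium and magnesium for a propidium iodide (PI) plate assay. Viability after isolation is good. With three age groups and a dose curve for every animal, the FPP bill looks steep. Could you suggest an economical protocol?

Set that HBSS aside, let the cells sit with FPP in calcium-free saline, and supply calcium afterward. FPP can precipitate when the well already contains calcium, which probably lowers the dose reaching the cells. A calcium-free stock alone will not prevent this. As a guide, P815 cells need around 10 µg/mL with delayed calcium and three to six times that in Tyrode's buffer. Thymocytes may differ.

1. Give the cells two washes in calcium-free PBS, then suspend them in 0.9% NaCl with about 2.5 µg/mL PI. HBSS lacking calcium and magnesium is an alternative, although the lowest doses apply to saline.
2. Load 80 µL containing 100,000 cells into each well. If you use test compounds, allow them 20–30 minutes. Measure baseline fluorescence, exciting near 531 nm and collecting near 632 nm.
3. Add 20 µL of FPP in saline at 30, 45, 60, 90 or 150 µg/mL and mix. This gives 6–30 µg/mL, closely spaced to catch a steep response.
4. Leave every well for the same 10 minutes without calcium. There should be no PI uptake yet.
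5. Add 2 µL of 100 mM CaCl₂ and mix, giving about 2 mM. Magnesium cannot substitute.
6. Begin reading straight away, at 30-second intervals for an hour, and divide by each well's baseline.

Pilot this on one preparation and shift the dose range as needed. Make sure the thymocytes exclude PI with FPP alone and with calcium alone, and look for precipitate by microscope. Avoid potassium-rich solutions, which slow or prevent death. You can try 100 µM triphenylphosphine oxide as a protective control.

Run both addition orders in saline during that pilot, since other buffer differences could account for some of the saving. The format suits your comparison between ages, but estimating potency inside the thymus would require calcium throughout.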